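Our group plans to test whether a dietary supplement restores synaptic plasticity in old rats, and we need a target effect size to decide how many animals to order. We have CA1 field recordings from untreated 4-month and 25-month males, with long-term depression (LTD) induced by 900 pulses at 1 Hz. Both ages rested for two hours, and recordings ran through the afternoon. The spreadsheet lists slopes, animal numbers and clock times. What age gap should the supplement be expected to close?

First derive what that gap contains. Write a slice's LTD as C × f(t), where C is its capacity and f rises toward one with hours since dissection, t. At equal t, the aged/adult ratio is the capacity ratio multiplied by f_aged/f_adult. Because f rises more slowly in aged tissue, equal rest does not cancel that factor. Around four hours, it can halve apparent aged LTD. It disappears once both curves flatten, so a pooled gap could have you powering the experiment for a deficit that fades unaided.

Recover each dissection-to-train interval, and calculate LTD as 100 × (1 − slope at 30–40 minutes / baseline slope). Plot it against that interval by age, and test the age-by-time interaction with slices nested within animals. Estimate the capacity gap and between-animal variance from trains started at 5–7 hours, provided both curves are level there. If late recordings are scarce, collect more before ordering.

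This window comes from one laboratory, and waiting might conceal a deficit that matters in life. Report the 3–5 hour gap separately.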